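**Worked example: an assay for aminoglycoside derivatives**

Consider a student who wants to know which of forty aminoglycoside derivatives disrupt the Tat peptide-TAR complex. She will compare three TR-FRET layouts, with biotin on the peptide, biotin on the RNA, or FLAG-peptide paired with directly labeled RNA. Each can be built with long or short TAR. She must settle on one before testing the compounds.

The usual approach is to keep the layout with the highest signal over background, but here that favors signal unrelated to the binding bulge. Both biotin-streptavidin layouts give signal with the bulge deleted. With biotin on the RNA, this holds whether streptavidin carries the donor or the acceptor. The 59-nucleotide RNA likewise stays bright without its bulge.

The student should pair FLAG-peptide and europium anti-FLAG with the stabilized, 31-nucleotide 5′-Cy5 hairpin. It gives a modest signal, some five to ten times background, which known inhibitors suppress.

Her first task is to show that the signal disappears when it ought to. Reading the 665/615 nm ratio against peptide-free wells, she exchanges each partner for an identically labeled binding-site mutant. Much of the signal should go, although bulge-deleted TAR leaves some. She then adds excess unlabeled wild-type peptide or RNA, which should compete, and unlabeled mutants, which should not.

A failure calls for different detection or another RNA construct, however bright the wells. After a pass, she should optimize concentrations and test her derivatives in that layout.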